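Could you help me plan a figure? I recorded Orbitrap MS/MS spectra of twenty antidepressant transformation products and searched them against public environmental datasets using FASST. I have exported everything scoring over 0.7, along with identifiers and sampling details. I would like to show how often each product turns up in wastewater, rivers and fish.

Plan on rescoring the whole export first. FASST scores simplified spectra, so most hits could fail on full data, far more than spot checks can remove.

Download each original spectrum, leaving out those unavailable. Match its unfiltered peaks one-to-one to your query's within 0.02 Da. With intensities scaled alike, divide the sum of paired intensity products by √(Σa² × Σb²), taken over every peak in both spectra. Build your figure from hits exceeding 0.7 with three or more shared ions, call them putative, and report each product's surviving fraction.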